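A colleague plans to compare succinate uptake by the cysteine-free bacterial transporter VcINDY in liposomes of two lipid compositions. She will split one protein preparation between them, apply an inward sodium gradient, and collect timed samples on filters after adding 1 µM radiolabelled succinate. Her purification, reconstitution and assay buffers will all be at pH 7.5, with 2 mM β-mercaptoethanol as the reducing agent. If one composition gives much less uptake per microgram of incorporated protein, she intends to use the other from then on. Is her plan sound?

Yes, it is. A reducing agent deserves a glance in this assay because one of them, TCEP, abolishes succinate uptake by cysteine-free VcINDY in liposomes at 5 mM, making good protein look dead. Her buffers, however, contain 2 mM β-mercaptoethanol. That reductant fully preserves uptake in this system from 0.5 to 5 mM. It can raise uptake too, but both lipid compositions will receive the same dose. She can run the comparison in the usual way.

1. Reconstitute both halves of the preparation on the same day, at the same protein-to-lipid ratio and with the same method of detergent removal. Make protein-free liposomes from each lipid mixture, since the two may retain different amounts of label.
2. Load all the vesicles with the same internal buffer, and extrude them through the same pore size.
3. Measure the protein incorporated into each batch, so that poor incorporation is not read as slow transport.
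4. Start uptake by diluting the vesicles into sodium buffer containing the labelled succinate. Hold the temperature constant, and run replicates.
5. At several early times, quench a sample in ice-cold buffer, filter it, wash the filter and count the retained radioactivity.
6. Subtract the matching protein-free counts, and convert the remainder to moles of succinate using the label's specific activity.
7. Fit a line to the early, linear part of each time course. Divide its slope by the mass of incorporated protein, and compare the rates across independent reconstitutions.

A reproducibly lower rate means that the lipid mixture supports less uptake under her conditions, which is exactly what she wants to know. She should keep her buffers as written and adopt the composition that gives the higher rate.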